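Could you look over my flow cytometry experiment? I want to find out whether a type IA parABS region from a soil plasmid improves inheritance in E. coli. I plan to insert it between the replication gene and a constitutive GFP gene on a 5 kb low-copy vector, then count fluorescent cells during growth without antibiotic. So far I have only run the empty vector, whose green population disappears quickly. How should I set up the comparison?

Fluorescence reports inheritance faithfully only if the insert leaves reporter expression and replication alone, and type IA ParB can disturb both. It spreads for kilobases from parS and can silence genes, so your cells could turn dark through GFP silencing or through plasmid loss that the cassette itself causes. Terminators will not prevent this.

Place one symmetric, high-affinity lac operator on each side of the complete operon plus parS, leaving GFP, the marker, the origin and the replication gene outside. Above all, add lacIq to that plasmid. The barrier is bound LacI, and the host's supply cannot be trusted to maintain it. Use medium without IPTG or lactose.

Run empty and cassette-bearing vectors, each with and without lacIq, in three independent cultures. Record the green fraction at 0, 20 and 40 generations. Stabilization seen only with lacIq suggests that spreading was hiding partition activity.

Support for this barrier is limited and indirect, so check the cytometer against replica plating and measure copy number by qPCR.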